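Dear student,

Even a conventional low-salt buffer can be enough to part two oppositely charged proteins on a gel filtration column. Salt weakens their attraction, the column dilutes and separates them, and they seem never to have bound. The proteins themselves survive, so nothing looks damaged. Handling can erase a delicate feature while leaving a plausible sample.

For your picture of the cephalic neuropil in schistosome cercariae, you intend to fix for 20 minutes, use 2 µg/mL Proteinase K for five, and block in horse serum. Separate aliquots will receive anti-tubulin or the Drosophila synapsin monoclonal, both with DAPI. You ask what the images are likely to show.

Your target also faces a harsh passage before you observe it, and the least resistant features tend to disappear first. Read digestion for the column and neural epitopes for the fragile partnership, and you should expect respectable specimens with misleadingly little neuropil. The resemblance is one of pattern, so lowering salt is no remedy here.

Specifically, Proteinase K harms synapsin staining, probably by cleaving the epitope. Your dose also often abolishes neural tubulin labeling, though flame cells remain bright. Please don't take dark nerves as a sign of poor penetration. Leave out the enzyme, extend fixation to 2 hours in 4% formaldehyde, and permeabilize for 20 minutes in 1% SDS in PBS. Synapsin should then reveal the neuropil within its surround of DAPI-stained nuclei.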